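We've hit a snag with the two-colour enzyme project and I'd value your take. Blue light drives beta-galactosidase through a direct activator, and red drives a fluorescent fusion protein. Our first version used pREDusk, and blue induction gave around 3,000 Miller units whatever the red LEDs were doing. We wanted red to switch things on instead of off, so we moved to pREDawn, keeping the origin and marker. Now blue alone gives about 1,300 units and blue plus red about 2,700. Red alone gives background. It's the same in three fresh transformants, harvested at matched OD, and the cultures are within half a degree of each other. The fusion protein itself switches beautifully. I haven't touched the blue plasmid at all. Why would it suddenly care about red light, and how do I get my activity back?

My best bet is that lambda cI is suppressing your blue circuit, which can happen even with no designed cI target. pREDawn reverses the pREDusk response by adding a cI inverter, so the cells now contain plenty of cI without red light and much less with it. That would explain why red restores most of your activity but induces nothing alone. Burden from the fusion would do the opposite, and your inverter-free pREDusk strain ignoring red also points to the inverter.

The surest way to get your activity back is to return to pREDusk and invert your red schedule. If you need red-on, search the full blue plasmid sequence for lambda operators, allowing a few mismatches. Look around both the lacZ promoter and the promoter driving the activator, as lambda pR or pL fragments can go unannotated. If you find one, replace that promoter or mutate the operator while preserving the core promoter and activator binding site.

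Finding none doesn't clear cI, and the mechanism in that case is uncertain. It may bind off target, or act indirectly by taking resources or disturbing proteolysis, which slower growth without red would support. Either way, a weaker cI ribosome binding site may help, but check that the fusion stays off in the dark.

To separate these, put the blue plasmid alongside an empty vector, a vector expressing cI at a similar level, and one expressing a DNA-binding-defective cI, then assay all three under blue alone. A drop only with functional cI means DNA binding is required, whereas a drop with both suggests an indirect effect. If neither lowers activity, disable cI in pREDawn itself to check whether something else on that plasmid is responsible. Include your pREDusk strain as the 3,000-unit reference.

If there's no obvious site to fix, replace cI and its target promoter with an unrelated pair, such as PhlF and its promoter, and expect a round of tuning. Turning up the blue light may recover some activity meanwhile, but the channels would still be coupled, and strong blue can also trigger the red sensor. Judge any fix by whether blue alone matches blue plus red.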